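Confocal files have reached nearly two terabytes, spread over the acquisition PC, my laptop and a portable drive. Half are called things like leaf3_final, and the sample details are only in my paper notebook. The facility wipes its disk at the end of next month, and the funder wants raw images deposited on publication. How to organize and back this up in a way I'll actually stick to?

I'll back up first and organize afterward. This week I'll request about 4 TB of backed-up institutional storage and copy all three sources into separate folders, acquisition PC first, verifying with checksums using rclone or TeraCopy. A second copy goes on a new 4 TB or larger drive kept elsewhere. If IT is slow, two drives will do for now. I'll scan the notebook too.

Old files keep their names, since renaming is where I'd give up. Instead, I'll export a file list to a spreadsheet and add sample, construct, treatment, channels, notebook page and figure, starting with images for the paper. Acquisition dates in the metadata, readable in Fiji, will match leaf3_final to its notebook entry.

New sessions each get one folder named by date and experiment, with filenames like construct_marker_plant2_003. Raw files stay read-only in their native format, and analysis goes elsewhere. The last ten minutes of each booking are for copying to the server and filling in the sheet. The second backup runs on a schedule, and I'll test a restore before the wipe.

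For deposition, the BioImage Archive is free and takes large datasets. Borrowing its REMBI metadata fields for my columns now will make submission mostly an upload.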